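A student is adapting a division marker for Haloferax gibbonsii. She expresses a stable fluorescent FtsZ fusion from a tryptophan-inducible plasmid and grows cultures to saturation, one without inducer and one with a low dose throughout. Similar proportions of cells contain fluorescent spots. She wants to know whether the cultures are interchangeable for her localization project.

Question 1: Do matching proportions imply matching protein levels?

No. Slight leakage of a polymerizing protein can probably produce visible spots.

Question 2: What should she measure instead?

She should compare spot number, size and intensity above background, using common, unsaturated settings. Uninduced spots may be multiple, small and about tenfold dimmer than single induced foci.

Question 3: Which culture should she use?

She should regrow both, imaging every six hours for 18 hours. She can use the uninduced one if its spots clear, probably within 12 hours. Persistent bright foci suggest aggregation. This check matters because the estimates come from one H. volcanii fusion.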